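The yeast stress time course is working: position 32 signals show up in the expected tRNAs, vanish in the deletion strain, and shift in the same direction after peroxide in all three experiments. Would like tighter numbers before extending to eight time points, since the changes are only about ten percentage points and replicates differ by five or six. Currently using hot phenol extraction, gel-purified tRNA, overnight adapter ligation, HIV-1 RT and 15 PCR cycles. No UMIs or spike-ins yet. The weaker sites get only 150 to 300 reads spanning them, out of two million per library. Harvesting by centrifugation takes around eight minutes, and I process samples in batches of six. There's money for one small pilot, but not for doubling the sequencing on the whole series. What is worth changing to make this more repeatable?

I'd spend the pilot on targeted libraries with UMIs. At 150 to 300 reads, sampling alone gives a standard deviation of up to three or four percentage points, which could explain most of your scatter.

- Add a UMI of 10 to 12 bases to the adapter or RT primer, then amplify your tRNAs with specific primers that leave position 32 uncovered. Aim for 2,000 to 2,500 unique molecules per site, bringing sampling error to about one point.
- Harvest by rapid filtration and freeze in liquid nitrogen within a minute, since eight minutes blurs early time points and adds stress.
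- Process each replicate's whole time course together. If six is the limit, randomize time points across batches and include a common reference RNA in each.

For the pilot, split existing control and peroxide RNA into three libraries each, keeping extraction and RT unchanged. Scatter near two points or less means you can proceed. Few unique molecules call for more input or better ligation, while scatter despite good counts points to library preparation, so standardize RT timing and master mixes. If only cultures disagree afterward, add biological replicates.

If stops at m3C32 are costing you spanning reads, try ProtoScript II (supplied buffer, 1 mM dNTPs, 10 mM DTT, 42 °C), which can stop less than HIV-1 RT while still giving strong mismatches. The gain may vary with sequence and buffer, so compare on the same RNA, then keep one enzyme throughout.

Should targeting prove awkward, fewer time points at greater depth will tell you more than eight noisy ones.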